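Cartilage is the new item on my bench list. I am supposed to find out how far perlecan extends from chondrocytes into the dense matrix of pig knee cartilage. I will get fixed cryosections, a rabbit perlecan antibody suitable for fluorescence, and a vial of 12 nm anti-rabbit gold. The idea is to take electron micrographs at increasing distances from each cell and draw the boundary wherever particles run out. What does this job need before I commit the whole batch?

First I must stain adjacent sections with and without a bridging antibody, each with a no-primary control. One set gets anti-rabbit gold after the primary. The other gets unconjugated goat anti-rabbit IgG, a wash, and 12 nm anti-goat gold. I will block with IgG-free albumin and avoid goat serum.

My reason comes from mouse kidney cryosections. There, a rabbit antibody to agrin's C-terminus with a 12 nm gold secondary barely marks the glomerular basement membrane, whereas fluorescence works and bridging reveals two layers. Should cartilage share that problem, I would draw my boundary where detection fails. I will therefore count particles in matched zones around the cells.

My benchmate asks, "What makes the gold miss agrin, and would knowing change your plan?"

It could be poor entry into the matrix or just a weaker conjugate. My comparison shows which method works under either explanation, so the plan stands. If unbridged sections show a clear pattern above background, I will skip the bridge. If only bridged ones do, I will bridge the batch.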